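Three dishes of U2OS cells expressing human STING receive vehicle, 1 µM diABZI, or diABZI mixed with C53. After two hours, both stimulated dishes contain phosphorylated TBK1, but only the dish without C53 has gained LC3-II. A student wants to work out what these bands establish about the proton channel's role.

Suppose induced lipidation is roughly L = D × A, where D is STING delivery through the Golgi and A is lipidation per delivered STING. Testing the channel means asking whether C53 lowers A.

Co-addition confines STING to pre-Golgi puncta, making D nearly zero, so L vanishes whatever A is. These puncta activate TBK1, so phosphorylation cannot measure D.

Therefore preserve D: add C53 at peak Golgi occupancy, about 60 minutes here, before lipidation begins, and measure L at two hours. Because evidence for confinement varies between laboratories, image Golgi entry and exit under both schedules.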